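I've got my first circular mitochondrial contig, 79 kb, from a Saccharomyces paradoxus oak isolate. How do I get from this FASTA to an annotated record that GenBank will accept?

I'd annotate it with MFannot, correct the result by hand, and build the submission with NCBI's table2asn. Your 79 kb is a plausible size for Saccharomyces.

- Finalise the sequence first, because later changes shift the coordinates. Remove any duplicated end overlap, map your reads back, and check for even coverage and reads spanning the join. Rotate it to start in an intergenic region, matching a published S. paradoxus record if convenient.
- Run MFannot with genetic code 4, mold mitochondrial, to get the coordinates. Under code 3 it accepts AUA as a start and can begin genes too far upstream. Discard its proteins and translate the joined exons yourself with code 3, yeast mitochondrial, which your organism actually uses. Expect cox1, cox2, cox3, cob, atp6, atp8, atp9 and var1 (sometimes called rps3), two rRNAs, about 24 tRNAs and the RNase P RNA. Cross-check the tRNAs with tRNAscan-SE in organellar mode.
- Curate in Artemis or Geneious against S. paradoxus and S288C (NC_001224). Concentrate on intron boundaries in cox1, cob and the large rRNA, since intron content varies between strains and short exons get missed. Check the rRNA ends too, and confirm that each core gene starts at the conserved AUG and every protein is full length without internal stops.
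- Export a five-column feature table with gene, CDS, tRNA and rRNA features and product names, changing any transl_table 4 to 3. Its sequence ID must match the FASTA exactly.
- Add [organism=Saccharomyces paradoxus] [location=mitochondrion] [topology=circular] [mgcode=3] to the FASTA header, along with the strain, isolation source, collection date and geographic location.
- Create an author template on NCBI's website, run table2asn with -V vb, fix all errors and read through the resulting flat file.

Submit by the route on NCBI's current organelle submission page. For a single genome, you can instead upload the FASTA and feature table through their web submission system and skip table2asn. If you're also depositing the nuclear assembly, send them together under one BioProject and BioSample. Have your assembler version and sequencing platform ready, and request a release hold if needed.

Watch for the tRNA that reads CUN codons: software may label it leucine, but in Saccharomyces it carries threonine.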